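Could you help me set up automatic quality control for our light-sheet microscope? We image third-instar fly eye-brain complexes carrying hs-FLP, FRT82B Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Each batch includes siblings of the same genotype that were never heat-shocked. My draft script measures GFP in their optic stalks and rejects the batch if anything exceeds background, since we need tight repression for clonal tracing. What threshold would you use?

Change the rule so that one green bundle in the stalk passes. Bolwig's nerve, the larval optic nerve, expresses GFP despite Tub-Gal80, so your script would reject good batches.

Have it mask the bundle that crosses the disc, has no cell bodies there, and continues into the brain. Exclude that bundle from tracing too. Flag missing Gal80 when the whole photoreceptor field glows. If the stalk is entirely dark, check for damage, shallow imaging or a missing driver or reporter.

Support for this pattern is only qualitative, so inspect your unshocked volumes by eye before automating.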